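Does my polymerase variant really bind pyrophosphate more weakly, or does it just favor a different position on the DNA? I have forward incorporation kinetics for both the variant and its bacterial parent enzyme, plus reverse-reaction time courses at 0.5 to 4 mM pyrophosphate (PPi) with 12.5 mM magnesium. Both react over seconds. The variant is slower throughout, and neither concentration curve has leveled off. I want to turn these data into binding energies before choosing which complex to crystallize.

Reverse rates like yours arise from a series of events: the enzyme returns to the pretranslocated position, binds PPi, performs chemistry and releases dNTP. Low-concentration data blur these together, so you first need to approach saturation.

That probably means exceeding the Mg-PPi solubility of roughly 5 mM. You can, because precipitation lags mixing by about 30 seconds.

1. Confirm that neither protein binds PPi without metal. Combine PPi with enzyme–DNA, and introduce Mg²⁺ only to launch the reaction. Everything else depends on this order.

2. Radiolabel the primer's last nucleotide and track its appearance as dNTP. Include about 20 µM of that dNTP, unlabeled, with the Mg²⁺ to block label reincorporation and further shortening.

3. Choose concentrations using k = kmax[PPi]/(Kd,app + [PPi]), reaching about twice Kd,app.

4. Measure when your buffer turns turbid. Several half-lives, each 0.693/k, must fit before then. If the variant is too slow, this won't work for it.

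5. Look for single exponentials whose rates lie on one hyperbola. Stalled late points suggest precipitation. Falling early rates at high PPi call for a repeat with additional Mg²⁺.

6. Leave out any calculated metal-occupancy correction when release is much slower than chemistry. Rates can then remain hyperbolic with PPi close to total Mg²⁺, and correcting them could introduce a severalfold error.

7. Fit forward and reverse data globally, with an explicit translocation step, and take binding energies from the intrinsic constants using ΔΔG = RT ln(Kd,variant/Kd,parent). A scarce pretranslocated state makes binding look weaker than it is. If you have a binding signal, a rate that falls while amplitude grows with PPi points to this conformational selection.

Support comes from one enzyme, buffer and temperature, without control of free Mg²⁺, so depletion might still influence your apparent constants. Revalidate if PPi exceeds total Mg²⁺ or the mutation makes metal-dependent chemistry rate-limiting.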